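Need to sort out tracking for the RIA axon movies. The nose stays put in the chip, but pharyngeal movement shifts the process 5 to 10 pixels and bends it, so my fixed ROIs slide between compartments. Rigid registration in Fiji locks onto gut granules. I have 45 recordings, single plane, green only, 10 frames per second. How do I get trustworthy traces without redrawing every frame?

I'd track a few landmarks on the axon and let the ROIs follow a curve through them. That handles bending, which rigid registration cannot fix even without the granules. With 45 movies, training SLEAP or DeepLabCut is worth the day or two.

- Crop around the axon, excluding as much gut as possible.
- Label five or six recognizable points, such as tips and bends, in about 150 to 200 frames across animals. Include dim and badly bent frames so the model learns shape at every activity level.
- Train, correct the worst predictions, and retrain once.
- Fit a spline through the points in each frame, and define nrD, nrV and the loop as fixed stretches along it, leaving small gaps to limit mixing.
- Measure a band slightly wider than the axon on the raw frames, and subtract nearby background that is free of granules.
- Drop low-confidence frames, interpolating only gaps of two or three.

If the bending is mild, first give Fiji an hour. Mask the granules, calculate rigid alignment on a lightly blurred copy, and apply those transforms to the original. If the whole axon stays visible, nonrigid registration with NoRMCorre on the masked crop is another good option, though it can mistake local brightening for movement. For a few stubborn movies, draw ROIs at the start, peak and end of each movement and interpolate.

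Before running the batch, watch ROI overlays on your best, typical and worst movies, and compare about 50 frames against hand measurements. Also plot fluorescence against displacement. Tracking cannot recover focus changes in a single green plane, so exclude frames where the axon blurs or widens. Don't simply regress out motion, because real nrD and nrV signals correlate with head bending.

For future recordings, coexpress mCherry in RIA if you can image both colors, giving you a steady tracking target and a ratio that reduces focus artifacts.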